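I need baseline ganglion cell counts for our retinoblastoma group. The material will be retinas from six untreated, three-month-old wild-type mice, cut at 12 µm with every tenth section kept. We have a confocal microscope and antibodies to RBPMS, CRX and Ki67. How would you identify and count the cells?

People often worry about counting a cell twice, but your sections are 120 µm apart, far more than a cell body's width.

The other question is whether one marker can define the population. That fails when a tissue holds cells that the marker was never tested against. In RB1-null human organoids, dividing cone precursors express several ganglion markers and mimic neuronal expansion, so each cell must also be read for a cone marker. Healthy adult mouse retina has no such precursors, and it is one of the tissues in which RBPMS is established as selective for ganglion cells.

Use RBPMS with a nuclear stain. Count labeled cell bodies containing a nucleus at matched distances from the optic nerve head, and report cells per millimeter of retina for each mouse.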